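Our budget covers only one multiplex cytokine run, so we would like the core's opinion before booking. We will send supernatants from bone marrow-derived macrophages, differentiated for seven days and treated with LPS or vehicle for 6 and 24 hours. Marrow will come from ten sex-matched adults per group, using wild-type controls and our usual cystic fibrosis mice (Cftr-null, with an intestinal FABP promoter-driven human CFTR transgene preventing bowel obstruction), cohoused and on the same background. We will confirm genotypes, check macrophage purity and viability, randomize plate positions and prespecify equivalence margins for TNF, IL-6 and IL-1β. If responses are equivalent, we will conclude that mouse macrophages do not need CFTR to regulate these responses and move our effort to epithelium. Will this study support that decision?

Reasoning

The run will measure cytokine concentrations in supernatants from two sets of macrophages. Could those look alike for technical reasons? Saturation could flatten a difference, but the standard curves would expose it, and routine dilution handles it. Purity, viability and plate position are already covered. Are ten animals enough? With an illustrative 30 percent variation between mice, the 90 percent interval on the group ratio would extend about 1.26-fold each way. That can support moderate margins, and noisier data would fail the equivalence test rather than falsely pass it.

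Suppose the responses really are equivalent. To infer that CFTR is dispensable, I need one set of macrophages to lack it. Do they? They lack functional mouse Cftr, but every cell carries the human CFTR transgene. Its silence in macrophages depends entirely on the FABP promoter staying restricted to intestine. Transgenic promoter fragments can be active outside their intended tissue, depending on insertion site and copy number, and human CFTR plainly functions in mice, since it rescues the gut.

Would a slight leak matter? Native CFTR expression in macrophages is very low, so an amount that looks trivial beside intestine could replace much of the normal supply. Both groups would then have working CFTR, and equivalence would say nothing about needing it. Genotyping cannot detect this, and seven days in culture would reduce lingering influences from the gut without removing the transgene. I do not know that it is expressed in these cells, but I am confident that the planned checks cannot exclude it.

As designed, the study would not justify leaving macrophages behind. Before booking, test the differentiated cells, with and without LPS, by human-specific CFTR RT-qPCR, using transgenic intestine, wild-type macrophages and reactions without reverse transcriptase as controls. If expression is undetectable, spend the run as proposed. If it is present, use marrow from transgene-free null or myeloid-specific knockout mice instead.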